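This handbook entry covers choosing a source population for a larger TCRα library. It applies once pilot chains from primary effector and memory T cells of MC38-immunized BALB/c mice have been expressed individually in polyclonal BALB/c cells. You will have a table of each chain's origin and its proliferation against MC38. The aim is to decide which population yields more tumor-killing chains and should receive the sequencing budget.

Every hit in that table was defined by growth on tumor cells, which can miss around half the chains that confer killing. Losses need not fall evenly on the two populations, so establish the counts before comparing them.

1. Rescreen all chains for 72 hours against mitomycin-treated C57BL/6 splenocytes and MC38 in parallel. These splenocytes share the tumor's haplotype and can elicit proliferation where it does not.
2. Include BALB/c splenocytes, CT26 and responders alone, plus untransduced and vector-only T cells. Within each assay, require a significant increase over the relevant controls, because polyclonal cells are already alloreactive.
3. Accept a pass in either assay, because each can catch chains the other misses.
4. Incubate candidates with untreated fluorescent tumor at 2:1 for 24 hours, then add propidium iodide. Count chains that kill MC38 above control levels and spare CT26, since splenocyte reactivity alone proves no killing.
5. Test some double failures from each source, because little is known about how often they kill.
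6. Compare confirmed killers divided by chains screened for each population. Treat small differences cautiously, as pilot counts are low.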